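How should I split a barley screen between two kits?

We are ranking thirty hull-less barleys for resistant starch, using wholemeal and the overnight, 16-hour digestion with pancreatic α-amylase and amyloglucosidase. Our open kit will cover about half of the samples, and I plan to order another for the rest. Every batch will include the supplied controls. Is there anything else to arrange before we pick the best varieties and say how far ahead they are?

Reserve one α-amylase lot for all thirty barleys, then retest the leaders and their comparators together with a second lot. In wheat wholemeal, a lot change alone can double the reading while kit controls and purified starch hold steady, so your plan could end up ranking kits. The effect also varies by flour, which makes even within-run ratios vulnerable. Whether barley behaves this way is not established, and your retest will check it for those lots. If the margins differ, publish both sets and claim only the advantages that survive in each.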